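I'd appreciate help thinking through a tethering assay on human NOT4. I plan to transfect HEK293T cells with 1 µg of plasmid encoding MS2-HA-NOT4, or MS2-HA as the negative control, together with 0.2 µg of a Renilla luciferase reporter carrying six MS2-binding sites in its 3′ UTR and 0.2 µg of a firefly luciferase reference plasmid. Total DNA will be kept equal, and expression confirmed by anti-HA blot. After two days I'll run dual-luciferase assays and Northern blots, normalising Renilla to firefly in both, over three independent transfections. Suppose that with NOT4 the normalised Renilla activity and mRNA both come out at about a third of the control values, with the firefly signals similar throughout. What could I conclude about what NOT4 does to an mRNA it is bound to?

Let's start with what differs between our two transfections. Both have the same reporters, the same total DNA and an MS2 protein occupying the hairpins, so effects of the hairpins or of coat protein binding should largely cancel. The main difference is NOT4, which is both tethered to the reporter and overexpressed throughout the cell.

Could that overexpression distort our reference? If NOT4 raised firefly expression, the ratio would fall without any change in Renilla. But we would need a threefold rise, and firefly is similar throughout. That also argues against general toxicity, poorer transfection or a global loss of mRNA.

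Could free NOT4 act on Renilla regardless of tethering? The two reporters differ in sequence, and perhaps in promoter, so firefly is an imperfect stand-in. However, we would need NOT4 to cut one luciferase transcript by two thirds while sparing the other, for a reason unrelated to the six high-affinity sites that recruit it. That is much less likely than a tethering effect. A Renilla reporter without the sites would confirm this directly.

Now we compare the two readouts. Activity is one third of control and mRNA is one third of control, so protein output per remaining transcript is about unchanged. The loss of RNA is enough to explain the loss of luciferase.

We can conclude that tethered NOT4 lowers the abundance of the bound mRNA about threefold, most likely by promoting its degradation, with no sign of substantial additional translational repression. Decay is the natural reading for a protein recruited to a 3′ UTR, although a time course after blocking transcription would be needed to measure the half-life change. The result shows what recruiting NOT4 is sufficient to do, leaving open which partners carry it out and which endogenous mRNAs it targets.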